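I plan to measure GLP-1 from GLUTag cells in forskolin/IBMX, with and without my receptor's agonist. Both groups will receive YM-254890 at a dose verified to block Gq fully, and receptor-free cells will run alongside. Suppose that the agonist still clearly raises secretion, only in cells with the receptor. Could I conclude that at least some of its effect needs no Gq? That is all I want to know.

You are using a blocker on an output with several inputs, and any action on a second input can be misassigned to the first. In neurons, for instance, a calcium channel blocker can also shrink the voltage spike, probably exaggerating that channel's share of calcium entry. In your cells, YM lowers forskolin/IBMX-evoked secretion by itself, which can make a stimulatory receptor seem to need Gq.

That mistake, though, requires you to interpret signal that was lost. Your claim rests on signal that survives, measured between groups that both contain YM. A depressed background could obscure a boost, but any boost you do see has occurred with Gq blocked. So yes, run it as planned, and if the rise holds across independent experiments, draw that conclusion.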